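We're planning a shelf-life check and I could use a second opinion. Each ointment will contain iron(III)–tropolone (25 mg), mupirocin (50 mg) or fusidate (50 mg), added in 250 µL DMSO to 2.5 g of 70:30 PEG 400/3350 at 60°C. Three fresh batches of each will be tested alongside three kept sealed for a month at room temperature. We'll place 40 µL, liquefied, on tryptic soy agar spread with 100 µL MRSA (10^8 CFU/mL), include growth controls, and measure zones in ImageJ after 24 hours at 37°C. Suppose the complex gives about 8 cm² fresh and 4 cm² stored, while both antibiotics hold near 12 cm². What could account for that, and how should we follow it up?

Let's trace the complex from jar to zone. We start at about 0.9% by weight, so each spot carries roughly 0.4 mg, with about 4 µL of DMSO and the rest PEG. Could that vehicle clear the lawn? Both inhibit at high concentration, but they dilute rapidly into agar. Our zones are about 32 and 23 mm across, far beyond any likely vehicle effect, and the base is the same throughout, so it doesn't explain a selective decline.

During cooling and storage, the complex could leave solution. PEG 3350 crystallises and concentrates solutes in the remaining liquid, where a poorly soluble neutral chelate can slowly form crystals. Brief remelting may not redissolve them, so they stay in the jar or sit on the agar while the lawn grows.

It could also turn into something else. PEG forms peroxides even in a sealed jar, and iron, especially in light, can promote oxidation and ligand loss. We have roughly 60 µmol of complex per batch, so starting peroxide traces would hardly suffice, but continuing oxidation with headspace air could matter. Finally, zone area varies roughly with the logarithm of diffusible dose, so half the area doesn't mean half the drug.

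We should read this as a real loss of available activity from the complex in this base, with the steady antibiotic zones arguing against assay drift. Only a test will separate crystallisation from degradation. We would examine remelted samples by polarised microscopy, then fully dissolve fresh and stored ointment and measure intact complex by HPLC or its visible spectrum, alongside MICs and a fresh dose–zone curve that includes blank base. Full recovery points to crystallisation or poor release, calling for lower loading or better solubilisation. Low recovery points to degradation, calling for low-peroxide PEG and cool, dark storage under nitrogen, or another base.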